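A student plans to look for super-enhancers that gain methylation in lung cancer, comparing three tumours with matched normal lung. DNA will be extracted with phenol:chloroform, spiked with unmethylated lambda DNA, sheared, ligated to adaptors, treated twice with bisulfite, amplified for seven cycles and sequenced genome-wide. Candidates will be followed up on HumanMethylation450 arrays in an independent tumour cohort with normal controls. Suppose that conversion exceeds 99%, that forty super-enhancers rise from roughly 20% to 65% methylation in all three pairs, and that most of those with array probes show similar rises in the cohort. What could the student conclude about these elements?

The first thing to consider is what the signal represents chemically. Bisulfite reads both 5-methylcytosine and 5-hydroxymethylcytosine as methylated, and the arrays share that ambiguity, so their agreement cannot resolve it. Hydroxymethylation is enriched at enhancers, but to explain your result it would have to rise by up to 45 percentage points across these regions. It is normally a minority mark in lung and is generally depleted in carcinomas. If some of the normal 20% is hydroxymethylation that the tumours lose, the true methylation gain is slightly larger than measured. Oxidative bisulfite sequencing is therefore unnecessary for this claim.

Incomplete conversion is also too small to matter. Lambda is an imperfect proxy for human DNA, but a failure rate below 1% after two treatments is far from what would produce this difference, and the cohort reproduces it in separately processed samples.

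Cell composition deserves a little more thought, because normal lung and tumour contain different mixtures of cells. Starting at 20%, roughly four fifths of the copies in normal lung are unmethylated. For composition alone to give 65%, an element would need to be unmethylated in most lung cells but already methylated in the lineage that formed the tumour. That could apply to individual elements, which can be checked against purified lung epithelial methylomes, but it is an unlikely explanation for the whole set. Normal cells within the tumours would usually dilute a real gain.

The student can conclude that these forty super-enhancers are hypermethylated in the three tumours relative to matched lung, and that those confirmed on the arrays are recurrently hypermethylated in lung cancer. Elements without probes remain candidates supported by three pairs. Whether the gains reduce enhancer activity, silence target genes or contribute to the cancer would require chromatin, expression and perturbation data.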